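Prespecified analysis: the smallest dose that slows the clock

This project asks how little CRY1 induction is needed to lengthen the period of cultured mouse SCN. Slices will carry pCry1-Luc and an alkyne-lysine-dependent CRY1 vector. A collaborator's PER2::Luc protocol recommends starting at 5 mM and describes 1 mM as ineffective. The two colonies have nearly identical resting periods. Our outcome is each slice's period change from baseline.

We will test 1 mM and predict nearly an hour of lengthening there, with up to twice the collaborator's response at 5 mM. Their threshold may not transfer, because their reporter modifies CRY1's partner PER2, and that line seems less sensitive despite its similar baseline. Ours leaves PER2 intact.

For two vehicle comparisons at 80% power, n ≈ 19 × (SD/effect)² + 1. Discounting the effect to 0.6 h and assuming an SD of 0.5 h gives 15 slices per group. These inputs are tentative, so we will first pilot both lines with shared virus.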